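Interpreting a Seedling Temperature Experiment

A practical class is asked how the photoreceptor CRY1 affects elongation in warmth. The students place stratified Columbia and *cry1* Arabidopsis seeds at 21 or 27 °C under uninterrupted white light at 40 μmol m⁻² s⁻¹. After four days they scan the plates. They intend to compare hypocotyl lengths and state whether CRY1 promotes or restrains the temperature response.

One regime cannot settle this question, because the answer depends on intensity, schedule and day length together. Under the class's conditions, CRY1 partly masks the response, so the mutant should respond more. At 100 μmol m⁻² s⁻¹, wild type hardly responds at all.

Add two continuous-light treatments. In one, use an intensity of 10 for the same four days. In the other, use 100, keeping all plates cool for four days before warming half for four more. Wild type should respond strongly in both, with *cry1* now showing the smaller percent increase. Keep photoperiod fixed, since short days can let wild type roughly triple in length even in bright light.

Measure 30 or more seedlings per group in three biological replicates. Calculate 100 × (L27 − L21)/L21 from the means, and divide the mutant's value by wild type's. Show lengths as well, because tall controls depress percentages.

State a separate conclusion for each regime. The reversal rests on limited evidence, which these treatments check locally, and a lower percentage does not establish that CRY1 directly promotes warm signaling.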